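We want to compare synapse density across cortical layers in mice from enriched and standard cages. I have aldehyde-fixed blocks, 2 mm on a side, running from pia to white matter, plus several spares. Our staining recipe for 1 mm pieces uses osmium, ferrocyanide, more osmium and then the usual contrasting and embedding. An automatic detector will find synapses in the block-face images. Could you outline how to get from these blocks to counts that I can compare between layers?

Settle the ferrocyanide time first, because your detector will miss synapses wherever contrast is poor, and that could look like a difference between layers. This bath can strip osmium from the outside inward, putting layer 1 at particular risk. Your 1 mm timing may leave deeper tissue undertreated, while very long exposure at room temperature can disintegrate a block. Multiplying by four is a reasonable estimate only for osmium.

If a protocol has been validated for blocks like yours, adopt all of it. At room temperature, 17–22 hours of ferrocyanide followed by more osmium can stain 2 mm brain evenly. Some labs see damage after about 12 hours, for unknown reasons, so inspect a spare regardless.

Without a matching protocol, proceed as follows.

1. Osmicate the spares in buffered 2% OsO4, and split one to confirm that the centre is stained.
2. Give the others buffered 2.5% potassium ferrocyanide at room temperature for 1.5, 6, 12, 18 or 24 hours. Finish them identically, including the second osmium bath.
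3. If you have X-ray access, image one secured in a sealed vial of the bath about once a minute. Correct for illumination and bath background, and plot absorption by depth and time. Record height too, since 2% shrinkage in each dimension raises density by about 6%.
4. Compare edge and core by electron microscopy, which is the deciding test. Pale margins, pallor around vessels or crumbling suggest excess time. Faint central membranes suggest too little.
5. Take the shortest bath that gives adequate contrast in every layer.

Then stain both housing groups together on that schedule. Check the detector against blinded manual annotations in each layer, both near cut faces and far from them. Finally, calculate synapses per unit volume and compare the groups with the mouse as your unit of replication.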